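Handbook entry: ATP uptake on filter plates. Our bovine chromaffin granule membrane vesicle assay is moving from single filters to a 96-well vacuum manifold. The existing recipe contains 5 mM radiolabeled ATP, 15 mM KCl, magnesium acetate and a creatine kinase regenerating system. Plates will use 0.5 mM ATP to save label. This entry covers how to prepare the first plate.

Counts in each well reflect both activation and inhibition by chloride, whose optimum rises with ATP. The old buffer may therefore inhibit at 0.5 mM ATP.

1. Run 0 to 100 mM chloride across the columns, sampling closely below 10 mM, where the peak should lie.
2. Subtract matched bafilomycin wells, because some counts are pump-independent.
3. Adopt the peak, and retitrate whenever ATP changes. Boosting membrane potential cannot substitute, because most of it survives inhibitory chloride.
4. Exclude sulfate, phosphate and phosphoenolpyruvate, since each inhibits uptake.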